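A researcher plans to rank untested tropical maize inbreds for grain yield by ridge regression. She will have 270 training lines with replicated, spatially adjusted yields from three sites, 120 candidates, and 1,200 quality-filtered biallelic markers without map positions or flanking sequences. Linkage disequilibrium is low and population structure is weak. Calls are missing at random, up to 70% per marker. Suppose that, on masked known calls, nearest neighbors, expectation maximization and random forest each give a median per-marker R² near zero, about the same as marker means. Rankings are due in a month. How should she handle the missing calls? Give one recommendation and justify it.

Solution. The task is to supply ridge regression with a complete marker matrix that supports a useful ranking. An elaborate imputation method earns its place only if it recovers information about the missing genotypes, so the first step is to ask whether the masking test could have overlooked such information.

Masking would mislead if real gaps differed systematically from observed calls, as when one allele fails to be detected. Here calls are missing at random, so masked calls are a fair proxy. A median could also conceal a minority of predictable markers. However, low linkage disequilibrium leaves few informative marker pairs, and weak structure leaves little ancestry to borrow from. Poor recovery of single calls is therefore believable. But does it imply no benefit to the ranking? Ridge regression pools resemblance between lines across 1,200 markers, so it might use information too faint for a per-marker score to show.

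Reasoning only leaves that possibility open. What has been found experimentally is that random forest and similar methods tend to beat means most under heavy missingness, sometimes with median R² near zero. The evidence is limited and the cause unclear, but mean filling risks a worse ranking.

She should let yield prediction decide. I would keep every marker, impute all 390 lines together without phenotypes, and compare the three methods with mean filling on the same repeated cross-validation folds. The best predictor of held-out yields should rank the candidates.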